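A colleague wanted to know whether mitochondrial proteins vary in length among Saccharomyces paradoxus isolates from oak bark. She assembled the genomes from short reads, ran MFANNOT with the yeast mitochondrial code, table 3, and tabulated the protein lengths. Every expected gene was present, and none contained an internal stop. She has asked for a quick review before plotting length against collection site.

Rerun MFANNOT with `-g 4` and take the gene boundaries from that run before plotting anything. With table 3, the program treats AUA as a possible start, although initiation there has not been established in yeast mitochondria. An in-frame AUA in the AT-rich DNA ahead of a gene can therefore lengthen the predicted protein. Her plot could end up showing differences in flanking DNA as differences in protein length. Neither of her checks would notice, because the gene is still present and its frame is still open.

She should then join the exons from the new coordinates and translate them separately with table 3, recording that table in her exported files. The proteins from the table 4 run must be discarded, since S. paradoxus reads CUN as threonine and internal AUA as methionine.

Extensions of a few to a few dozen residues are plausible, but that is only an estimate from base composition. Comparing starts between her two runs will give the actual sizes. Any remaining length variation should be checked against curated homologs for AUG starts and correct intron boundaries.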